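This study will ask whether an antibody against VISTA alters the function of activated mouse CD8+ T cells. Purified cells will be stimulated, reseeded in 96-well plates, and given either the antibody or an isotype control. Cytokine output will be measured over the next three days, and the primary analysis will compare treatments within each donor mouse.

A quick comparison after routine reseeding could declare the antibody inactive when its target was missing. In this format, surface VISTA disappears within 24 hours of dilution below roughly 3 × 10⁶/mL, yet persists at least 72 hours in dense wells.

All arms will therefore be held at 3 × 10⁶ live cells/mL. As conditioned or oxygen-poor medium may be responsible, we will preserve some existing medium and restain the day after washing or feeding. We will interpret a null result only if cells stain positive immediately before treatment and untreated parallel wells remain positive at the endpoint.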